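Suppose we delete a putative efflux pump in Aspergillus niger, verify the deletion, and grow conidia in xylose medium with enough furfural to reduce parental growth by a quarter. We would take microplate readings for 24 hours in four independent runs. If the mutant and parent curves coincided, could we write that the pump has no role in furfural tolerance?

That would turn a negative from one dose, period and format into a statement about all of them. Defects can be conditional, and repeating the same conditions never tests the others.

Your curves would show only that early submerged growth is unaffected at moderate stress, so you might wrongly dismiss a useful pump. In Neurospora, a transporter deletion can look normal in microplates despite marked furfural sensitivity on agar. The cause is unknown and the evidence limited, so treat this as a possibility in Aspergillus.

Before writing, compare mutant and parent on agar and in liquid, with untreated controls and both moderate and strong doses calibrated for each format. Score germination, lag and hyphal extension separately, following colonies for several days after recovery. Complement any defect where it appears, and report no detectable sensitivity only if both formats agree.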